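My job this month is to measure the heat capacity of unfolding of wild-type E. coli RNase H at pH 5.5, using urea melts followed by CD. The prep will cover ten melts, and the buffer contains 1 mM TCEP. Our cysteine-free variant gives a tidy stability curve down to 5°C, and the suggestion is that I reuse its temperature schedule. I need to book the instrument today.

Below 15°C, the apparent ΔG of wild-type RNase H stops falling and sits above the Gibbs-Helmholtz curve. This depends on one cysteine and persists despite TCEP and overnight equilibration, so the variant's schedule is a poor guide. Those points would flatten my fit and make ΔCp too small. Using only the extremes and midpoint could cost roughly a quarter of its value without warning, since three temperatures always fit three parameters.

First, and most important, I will spend my ten melts on duplicates at 15, 25, 35, 42 and 50°C, provided the protein stays soluble and shows native baselines.

Second, I will give the cold samples at least a night to equilibrate. If warm ones aggregate, I will shorten their incubation and confirm that midpoints from different incubation times agree within about 0.1 M.

Third, I will extract ΔG from each melt and fit ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)] in kelvin. Here Ts is the temperature of maximum stability, and ΔHs is the unfolding enthalpy at Ts.

Fourth, I will test my lower limit by refitting without 15°C and predicting it. A systematic miss beyond replicate and prediction uncertainty means excluding that temperature and reporting why. With a plateau, ΔCp should rise and then steady as the limit moves up. If the points agree, I keep them.

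Fifth, I will add the thermal melting temperature as a ΔG = 0 point only if unfolding reverses, with at least 80% of the CD signal returning on cooling. I expect to omit it, because the wild type refolds poorly after heating at this pH.

Last, I will bootstrap replicates within each temperature and refit for an uncertainty. That cannot expose a wrong model, so I will also show residuals and sensitivity to the cutoff. The plateau's mechanism is unestablished, and I will not describe it as extra stability.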